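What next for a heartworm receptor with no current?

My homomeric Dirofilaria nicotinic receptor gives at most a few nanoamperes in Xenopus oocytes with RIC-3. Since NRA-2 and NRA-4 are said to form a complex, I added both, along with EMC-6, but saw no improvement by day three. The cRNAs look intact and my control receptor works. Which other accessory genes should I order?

Retest the ones you own first. Helpers that rescue individually can cancel out when coinjected, NRA-2 and NRA-4 included, so your result eliminates none of them.

Compare receptor plus RIC-3 against three groups, each given just one of your candidates. Record 12 to 15 oocytes apiece with 100 µM acetylcholine on the same day, day three or later. Tens of nanoamperes would be encouraging. Evidence across receptors is sparse, so reproduce any hit in a second batch. Adopt a combination only if it gives more current than your strongest single addition.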